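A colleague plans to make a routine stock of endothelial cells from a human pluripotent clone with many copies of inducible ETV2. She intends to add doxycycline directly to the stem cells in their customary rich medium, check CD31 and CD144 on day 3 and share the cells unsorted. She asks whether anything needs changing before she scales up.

She should reconsider the medium. Such clones give purer endothelium in plain DMEM/F12 than in mTeSR or LaSR, and adding insulin erodes that purity. Because labs' findings conflict, she should run plain medium beside her own, comparing the double-positive percentage and endothelial cells per starting cell.

If purity improves at an acceptable yield, she should induce almost confluent monolayers for three days in DMEM/F12 with only 1 µg/mL doxycycline, allow numbers to dip and regrow the cells in hECSR endothelial medium. Otherwise, her plan should stand.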